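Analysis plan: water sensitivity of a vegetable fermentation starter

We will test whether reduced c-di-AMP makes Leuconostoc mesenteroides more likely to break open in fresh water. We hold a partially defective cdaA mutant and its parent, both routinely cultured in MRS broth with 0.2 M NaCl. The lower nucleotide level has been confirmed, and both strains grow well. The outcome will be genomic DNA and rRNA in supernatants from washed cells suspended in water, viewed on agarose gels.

The decisive step is to move both strains out of their salted maintenance broth for the final culture. In Lactococcus lactis with low c-di-AMP, rich or salted growth media can suppress lysis even after washing, possibly by altering turgor. Harvesting our routine cultures could thus produce a false finding of no difference. Support for this is qualitative and comes from another species, so we will begin with a pilot.

**Growth.** Starters will remain in maintenance broth. Each will be diluted 1:100 into unsalted GY, made with 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter, and grown at 30°C to an OD600 of about 0.5. The pilot will compare GY with salted and unsalted MRS. We will then fix the assay medium and test fresh, independent cultures. If the mutant needs salt, both strains will receive the least that permits growth.

**Rescue controls.** Additional mutant cultures will contain 0.05, 0.1, 0.15 or 0.2 M NaCl. They will be assessed separately from the primary comparison.

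**Measurement.** We will pellet 1.5 mL at 12,000 × g for 3 minutes. Cells will be washed in 0.1 M K2HPO4 (brought to pH 6.5 with phosphoric acid) with 10 mM MgSO4, then in tenth-strength buffer, with 1-minute spins. Pellets will be taken up in 100 µL of pure water and, within 1 minute, centrifuged at 17,000 × g for 3 minutes. Each lane will receive 20 µL of supernatant.

**Interpretation.** Consistently brighter mutant bands will count as increased lysis, and dimming after salted growth will count as rescue. If both strains give empty lanes, we will examine the washes for premature lysis and test a further medium before calling them equally stable. Every conclusion will state the final growth medium, and we will claim neither a fold change nor a measured change in turgor.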